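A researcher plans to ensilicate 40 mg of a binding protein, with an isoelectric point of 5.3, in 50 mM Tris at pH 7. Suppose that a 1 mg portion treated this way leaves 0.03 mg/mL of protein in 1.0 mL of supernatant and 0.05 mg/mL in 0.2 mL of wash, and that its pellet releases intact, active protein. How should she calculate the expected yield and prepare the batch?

Protein added to the reaction ends up in the solid, the supernatant or the wash, apart from handling losses. The amount in each liquid is its concentration multiplied by its volume. It follows that:

Captured fraction = 1 − (supernatant protein + wash protein) / input protein.

Pellet size does not enter this expression, because silica contributes solid whether or not it holds protein.

Some acidic proteins remain almost wholly uncaptured in Tris and give essentially no filterable powder. That is when 50 mM glycine at pH 7.4 is called for. Here, however, the supernatant holds 0.03 × 1.0 = 0.03 mg, and the wash holds 0.05 × 0.2 = 0.01 mg. The captured fraction is 1 − 0.04/1 = 0.96. Tris captures this protein and returns it intact, so its low isoelectric point gives no reason to change buffers.

If that fraction holds at full scale, 40 mg of input puts about 38 mg into the solid. The usual procedure then applies.

1. Prepare the protein at 1 mg/mL in Tris. Add prehydrolysed tetraethyl orthosilicate at 1:50, reproduce the small reaction's pH, and allow one hour.
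2. Check on a portion that a 0.7 µm filter retains the particles, since the calculation describes material collected by centrifugation.
3. Filter the rest, assay the filtrate and any wash, and repeat the subtraction. Dry the solid for 24–48 hours.
4. Divide captured protein by dry powder mass to obtain the loading.
5. Release 1 mg of powder for an hour, beginning with 0.5 mL each of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Follow hydrofluoric acid precautions.
6. Exchange the buffer, compare recovered protein with the loading, and confirm integrity and activity.

She should go ahead in Tris as planned.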